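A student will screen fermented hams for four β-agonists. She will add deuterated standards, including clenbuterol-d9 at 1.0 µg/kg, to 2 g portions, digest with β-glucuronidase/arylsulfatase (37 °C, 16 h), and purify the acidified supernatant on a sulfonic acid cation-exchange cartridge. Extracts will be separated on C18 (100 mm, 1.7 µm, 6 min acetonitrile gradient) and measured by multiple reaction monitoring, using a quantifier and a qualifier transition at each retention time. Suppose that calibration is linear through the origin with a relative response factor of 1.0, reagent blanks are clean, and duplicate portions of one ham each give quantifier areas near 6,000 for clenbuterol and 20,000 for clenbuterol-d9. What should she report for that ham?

Isotope dilution works because clenbuterol-d9 behaves almost identically to clenbuterol during extraction, clean-up and ionisation. Losses and ion suppression affect both in nearly the same proportion, so their area ratio gives the concentration in the original portion. The enzyme digestion releases any conjugated drug, the cation exchanger retains basic compounds, and the chromatography and two transitions establish identity.

Fermented ham is rich in amines and small peptides that can also be retained by the cartridge, so could one of them be mistaken for clenbuterol? It would have to elute at the same time, share the precursor near m/z 277, and give both product ions in the same proportions as the drug. Clenbuterol is a dichlorinated aromatic amine with distinctive fragments, and a fermentation product is very unlikely to meet all those conditions. The qualifier ratio and retention time checks already in her method cover this possibility, so it gives her no reason to discount the peak.

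The area ratio is 6,000/20,000, or 0.30. With a response factor of 1.0 and a line through the origin, the concentration is 0.30 × 1.0 µg/kg, equivalent to 0.6 ng in each 2 g portion. No further recovery correction is needed. The duplicates agree, and the clean blanks argue against contamination from reagents.

With the usual identification criteria met, she should report the ham as positive for clenbuterol at about 0.30 µg/kg.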